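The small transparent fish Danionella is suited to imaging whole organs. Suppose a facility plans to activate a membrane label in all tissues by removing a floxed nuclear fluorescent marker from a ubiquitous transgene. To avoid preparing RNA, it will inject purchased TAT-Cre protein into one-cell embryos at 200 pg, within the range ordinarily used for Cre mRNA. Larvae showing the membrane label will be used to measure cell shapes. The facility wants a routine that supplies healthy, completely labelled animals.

The proposed 200 pg is a dose for mRNA, and Cre protein is needed in considerably larger amounts. In zebrafish, 100 pg of TAT-Cre causes no detectable recombination, and 0.5 ng still supplies so little that most larvae are mosaic. About 1 ng leaves roughly two thirds of carriers healthy and completely converted, without impairing early survival. In this author's view, the difference from mRNA arises because a transcript is translated many times, while injected enzyme is never replaced.

The zebrafish amounts are nominal and may be low by as much as a factor of two. They suggest 1–2 ng as a starting range, but the dose for Danionella, this transgene and this batch must be found directly.

1. Calibrate the needle to deliver 2 nL. Prepare protein at 1 µg/µL for the leading candidate of 2 ng, and at 0.25, 0.5 and 2.5 µg/µL for 0.5, 1 and 5 ng. If the eggs require smaller drops, raise the concentrations accordingly.
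2. Distribute sibling embryos among these doses and a mock injection, pooling small clutches if necessary.
3. Inject into the cell. The penetrating tag does not make loading the chorion an effective substitute.
4. Record deaths and malformations at about day 1, and score conversion at about day 4, adjusting both times to the species' development.
5. Count a larva as fully converted only when the nuclear marker is gone, since mosaics also carry the membrane label. Check a few by PCR for the unrecombined allele.

A very large dose is a costly way to avoid this calibration. At 10 ng all healthy zebrafish larvae convert, but about half the embryos are dead or malformed, roughly twice the usual loss. The facility should adopt the dose that gives the most healthy, completely switched larvae, and screen out the remaining mosaics before each imaging session.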